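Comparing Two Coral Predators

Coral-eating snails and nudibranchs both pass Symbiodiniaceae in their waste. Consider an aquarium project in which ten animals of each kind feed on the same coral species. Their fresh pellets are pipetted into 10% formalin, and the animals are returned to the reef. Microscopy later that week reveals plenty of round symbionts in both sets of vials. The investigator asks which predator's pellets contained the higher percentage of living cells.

Preserved cells are usually judged by intactness, but dead symbionts can look whole, which could distort this comparison. Fixation need not rule out a viability dye. After 10% formalin, Symbiodiniaceae reportedly admit trypan blue during short exposures only if they were dead beforehand. Expose the suspended pellets to 0.16% dye for five minutes, calculate brown/(brown + blue) for each animal, and compare the groups. Because the evidence is slender, confirm that healthy symbionts remain brown and heat-killed ones become blue after the same fixation and storage. Intactness is the fallback if that check fails.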